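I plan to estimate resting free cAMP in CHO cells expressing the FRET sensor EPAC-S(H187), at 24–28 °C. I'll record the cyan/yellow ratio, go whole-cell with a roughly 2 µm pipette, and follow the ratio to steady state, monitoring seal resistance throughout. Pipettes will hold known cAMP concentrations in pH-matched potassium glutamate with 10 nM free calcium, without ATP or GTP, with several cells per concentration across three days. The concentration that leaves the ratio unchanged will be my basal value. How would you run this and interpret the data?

Resting cAMP reflects a balance between synthesis and hydrolysis, and break-in adds a third flux through the pipette. If the pipette matches the resting concentration, that flux is zero and the ratio holds. Binding to the sensor and other proteins slows equilibration without moving this null point.

At the source, patching could conceivably stimulate adenylyl cyclase. To shift the null, however, the extra synthesis would have to persist against dialysis. Low calcium and the washout of ATP and GTP make that unlikely, so an early transient is the most to expect.

Incoming cAMP can also become AMP. As synthesis runs down, phosphodiesterases hold the cytosol below the pipette concentration, raising the apparent basal value. A twofold error would require hydrolysis to be as fast as exchange. A wide pipette should exchange with a small CHO cell in roughly tens of seconds, while unstimulated hydrolysis at this temperature probably takes minutes, suggesting a rough bias of tens of percent at most with good access.

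Finally, the sensor itself escapes into the pipette. It is large and leaves slowly, and both fluorophores leave together, so the ratio survives provided background is subtracted and the signal remains strong.

The method should therefore give a sound estimate of free cytosolic cAMP. Record a stable baseline, then test zero, 0.1, 0.3, 1, 3 and 10 µM, plus a saturating concentration, interleaved across days. Track access resistance and both channel intensities alongside the seal, rejecting cells that leak or reseal. Plot the fractional plateau change against concentration, fit a binding curve with an offset, and report its zero crossing with a confidence interval. Cyan/yellow should fall below that concentration and rise above it. A clear fall with zero cAMP confirms that basal is measurable, whereas no fall gives only an upper limit. Repeating near the crossing with IBMX in the pipette can bound the hydrolysis bias.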